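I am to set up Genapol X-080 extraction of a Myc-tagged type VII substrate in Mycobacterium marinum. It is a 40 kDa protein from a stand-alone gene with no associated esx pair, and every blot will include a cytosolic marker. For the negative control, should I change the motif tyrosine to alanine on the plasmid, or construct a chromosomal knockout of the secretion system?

Lysis is the obvious worry, but the cytosolic marker will reveal that.

What gives me pause is asking one residue to abolish a whole process. Small lesions can leave activity behind, so that the negative reads high and real signal gets written off. I know that a substrate encoded behind its own esx pair can lose release through a motif mutation yet remain just as extractable. Deleting the pair is the better choice there, possibly because those partners supply targeting information.

My substrate has no such partners, though, and that is a setting where motif mutation remains a reasonable control. A system knockout would take longer and disturb other exported proteins too. I'll make the point mutant and run the usual fractions beside wild type.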